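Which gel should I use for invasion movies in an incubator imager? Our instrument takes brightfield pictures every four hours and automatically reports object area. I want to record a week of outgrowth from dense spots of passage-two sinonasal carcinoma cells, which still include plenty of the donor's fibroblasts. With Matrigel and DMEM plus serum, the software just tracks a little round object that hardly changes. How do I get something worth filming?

Most people would stir in collagen I, but your donor's fibroblasts will grip it and can tear the gel down around day five. Your software could then report falling area as though the tumour were regressing. Frequent imaging does nothing to prevent that.

Stick with Matrigel only, at 4 mg/mL, and replace your feed. Make half of it complete Endothelial Cell Growth Medium 2 and half fibroblast-conditioned medium. For that second half, take DMEM/F12 with 10% fetal bovine serum from cancer-associated fibroblasts at 80–90% confluence, spin out the debris and filter at 0.22 µm. Freeze enough at −80°C for the entire series. The mixture promotes invasion without needing collagen.

In a 96-well plate, give 30 µL of gel two hours to solidify, then put 5,000 cells in 5 µL on its surface. Export perimeter too, since perimeter²/(4π × area) captures branching.

This hasn't been widely validated, so film untreated wells for a week first. Check the raw frames for a retreating gel edge or fibroblasts on the plastic, as either can fool automatic outlining.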